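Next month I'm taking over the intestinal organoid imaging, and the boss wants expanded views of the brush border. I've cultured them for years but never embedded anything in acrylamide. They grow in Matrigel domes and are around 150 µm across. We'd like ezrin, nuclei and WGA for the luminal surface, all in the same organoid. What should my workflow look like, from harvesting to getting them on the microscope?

I'd stain them whole, then use 4x protein-retention expansion. Lysine-poor WGA can anchor badly and wash out, so transfer its pattern to gel-linked streptavidin. Practice on an empty gel first, and wear gloves, since acrylamide is neurotoxic.

1. Release organoids in cold Cell Recovery Solution for 30 to 60 minutes, using BSA-coated, wide-bore tips.
2. Fix in 4% PFA for 30 minutes, then block for three hours in 3% biotin-free BSA with 0.5% Triton.
3. Incubate with anti-ezrin for two days at 4 °C, overnight with an Alexa 568 secondary and biotinylated WGA (10 µg/mL), then overnight with acrylamide-modified streptavidin (10 to 20 µg/mL), washing thoroughly after each. Avoid Alexa 647, which polymerization destroys.
4. Image a few to confirm luminal ezrin, then anchor overnight in 0.1 mg/mL Acryloyl-X.
5. Soak in cold monomer for an hour (8.6% sodium acrylate, 2.5% acrylamide, 0.15% bisacrylamide, 2 M NaCl, PBS).
6. Add 0.01% 4-hydroxy-TEMPO, 0.2% TEMED and, last, 0.2% APS. Leave on ice for 20 minutes, then gel between coverslips with 300 µm spacers for two hours at 37 °C.
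7. Digest overnight at room temperature with 8 U/mL proteinase K in digestion buffer.
8. Wash, incubate overnight in 1 µM biotin-488, and wash again. Stain with DAPI, then expand in three 20-minute water washes.
9. Mount organoid side down on polylysine-coated glass.

WGA loss varies between labs, so pilot this beside plain WGA-488 and a no-WGA control for endogenous biotin.

They'll reach about 600 µm, so use a long-working-distance water objective. If WGA misses the lumen, break the organoids open before staining. If ezrin is dim, switch to heat and SDS denaturation and stain afterward, rechecking the biotin readout.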